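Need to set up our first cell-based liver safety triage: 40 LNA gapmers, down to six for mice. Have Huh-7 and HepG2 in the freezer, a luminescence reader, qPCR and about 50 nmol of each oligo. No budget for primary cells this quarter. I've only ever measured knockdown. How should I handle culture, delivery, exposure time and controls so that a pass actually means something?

I'd transfect HepG2 and measure caspase-3/7 by luminescence at 24 hours, since apoptosis after transfection tracks LNA gapmer liver toxicity in mice reasonably well. Free uptake is weak in these lines and would give false passes.

Use low-passage, mycoplasma-free cells, seeding about 10,000 per well in white 96-well plates for 50 to 70% confluence the next day. Keep one serum lot and omit antibiotics. Start with 0.2 to 0.3 µL of Lipofectamine 2000 or RNAiMAX per 100 µL well, held constant, and test 3, 10, 30 and 100 nM in triplicate on two separate days. Read ATP on a sister plate at 72 hours to catch slower toxicity. This uses under 1 nmol of each oligo.

Every plate needs untreated cells, lipid alone, cell-free blanks, and published LNA gapmers known to be hepatotoxic and well tolerated in mice, ideally two of each. Staurosporine at 1 µM for four to six hours checks the detection but says nothing about delivery. Pilot the controls first, aiming for at least threefold caspase induction by the toxic gapmers and over 80% viability with lipid alone. If they don't separate, adjust lipid and density, then try Huh-7 as below. Fill edge wells with PBS to limit evaporation.

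Measure knockdown at 24 hours in parallel, so you don't reward inactive oligos. If your target is absent or mouse-specific, confirm delivery with a human MALAT1 gapmer. A reasonable starting pass is caspase below twofold and ATP above 80% of lipid alone at ten times the knockdown IC50, or at 100 nM without a target, adjusted to your controls. If every potent oligo kills, suspect on-target toxicity.

Confirm the best ten in Huh-7, using glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂, which drives uptake without lipid. Calcium delivery in glucose, even low-glucose DMEM, risks false passes despite good knockdown, because glycolysis lets these cells tolerate mitochondrial injury. Dose up to 2 to 3 µM for two to five days, normalizing caspase and ATP to oligo-free wells in the same medium. This format's predictive accuracy is uncertain, so pilot it alongside glucose, choosing times and cutoffs where your control gapmers separate and untreated cells stay healthy.

Choose six with the widest margins, spread across target sites. Human cells miss mouse-specific off-targets, so search for near matches in mouse pre-mRNA and, if you can borrow 3T3 cells, test the finalists there. A pass lowers the risk, but the mice still need ALT, AST and liver histology.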